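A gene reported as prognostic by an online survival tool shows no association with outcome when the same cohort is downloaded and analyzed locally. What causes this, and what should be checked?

The commonest cause is cutoff selection. Many tools can scan thresholds and report the best one, which greatly inflates significance. The quickest test is to apply the tool's exact cutoff locally, or rerun the tool with a median split.

If that doesn't explain it, check the following in order:

- Compare patient and event counts. Differences point to normal samples, duplicates, subgroup filters or older follow-up.
- Match the endpoint, follow-up limit and covariates. In TCGA, living patients need their last follow-up time, and using only days to death silently drops them. Confirm that death is coded as the event.
- Compare expression sources. Different probes, annotations and pipelines can reorder patients, especially for genes below about 1 TPM. For such a gene, correlate two quantifications of the same patients, such as TCGA's STAR and legacy RSEM values on Xena. Fit identical Cox models and report both hazard ratios per standard deviation with confidence intervals.
- Test the local merge. Join by patient identifier, and confirm that a known predictor such as stage behaves as expected.

If the tool exports its data, pair its expression values with your clinical table, then do the reverse, to see which input changes the result.

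For the final analysis, use a Cox model with continuous log expression and the standard clinical covariates, then test an independent cohort. An association that appears with only one cutoff or pipeline should not be called prognostic.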